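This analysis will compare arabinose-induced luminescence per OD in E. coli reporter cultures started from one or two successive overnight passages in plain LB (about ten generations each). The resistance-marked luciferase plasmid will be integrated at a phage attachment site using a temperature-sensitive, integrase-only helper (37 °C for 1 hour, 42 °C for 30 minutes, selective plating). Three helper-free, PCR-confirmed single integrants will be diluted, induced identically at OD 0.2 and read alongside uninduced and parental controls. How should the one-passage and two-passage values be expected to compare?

The one-passage and two-passage cultures should give essentially the same induced luminescence per OD, with a ratio close to 1 within replicate variation.

Growth without antibiotic would matter if the reporter could readily be lost, but an integrated copy is replicated and inherited with the chromosome. Efficient excision from the attachment site requires integrase and excisionase. The helper supplied only integrase and is now gone, and single integrants have no tandem plasmid copies to lose by recombination. Rare inactive mutants would need a very large growth advantage to become appreciable in ten extra generations, and an uninduced, single-copy reporter imposes little burden. Diluting both sets and inducing at OD 0.2 also brings them to a comparable physiological state.

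Values will be corrected for parental background and compared within each clone at the same time after induction. Both sets should show low uninduced signal and a similar strong response to arabinose, supporting the use of either passage schedule.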